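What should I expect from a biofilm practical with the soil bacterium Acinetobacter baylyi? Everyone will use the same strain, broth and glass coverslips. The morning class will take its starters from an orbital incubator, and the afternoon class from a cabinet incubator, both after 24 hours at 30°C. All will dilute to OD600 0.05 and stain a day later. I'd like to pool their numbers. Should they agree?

Best answer: They may not, because your two classes reach a common assay by different routes. What an organism was doing beforehand can shape its response long after conditions have been equalised. Yeast offers an example. One of its genetic switches is strongly active in cells raised on ethanol, but weak in cells that turn to ethanol after exhausting the glucose in a minimal medium, possibly because those cells can make little new protein.

Your two routes are moving broth and still broth. My guess is that the afternoon class will get darker coverslips, and that you could mistake this for better technique.

That guess comes from the relative A. baumannii, in which static starters give much more biofilm on glass at 24 hours than shaken starters, despite matched OD. That evidence doesn't establish the same for your species or temperature. Before term, split one stock into shaken and standing tubes, grow both for 24 hours, dilute to 0.05 and assay them together. Do this with three independent cultures. If standing tubes give more stain, use the cabinet for everybody, and pool only results from starters handled alike.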